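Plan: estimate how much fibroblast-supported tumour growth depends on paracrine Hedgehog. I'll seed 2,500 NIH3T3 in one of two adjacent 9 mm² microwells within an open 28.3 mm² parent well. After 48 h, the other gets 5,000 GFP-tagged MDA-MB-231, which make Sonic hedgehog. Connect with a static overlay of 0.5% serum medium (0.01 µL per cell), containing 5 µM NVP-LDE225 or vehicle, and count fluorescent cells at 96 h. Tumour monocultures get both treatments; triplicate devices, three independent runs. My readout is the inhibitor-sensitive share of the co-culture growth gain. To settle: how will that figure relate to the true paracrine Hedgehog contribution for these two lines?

Compartmented co-culture suits freely soluble factors, which leave the producing cell and remain active across millimetres of medium. Transport itself is adequate here. A small protein diffuses roughly 5 to 8 mm in 96 hours, and about 75 µL for 7,500 seeded cells is an ordinary culture ratio.

Native Sonic hedgehog, however, carries both palmitate and cholesterol, and much of it stays on the producing cell's membrane. Long-range release requires Dispatched and carriers such as SCUBE2, whereas neighbours can receive it through contact or short protrusions. Making the ligand therefore does not establish that MDA-MB-231 export much of it. As a rough illustration, releasing one to ten molecules per cell per second would give only 0.04 to 0.4 nM by the end, before losses. That is marginal against the roughly nanomolar levels usually needed for a strong response, and it arrives late for a signal that must still induce fibroblast factors and then tumour divisions. This could remove most of the effect being measured.

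The fibroblasts must also be competent to respond, which requires primary cilia. That is a smaller concern, since 48 hours of growth should bring them near confluence and low serum favours ciliation. Direct effects of 5 µM LDE225 on tumour growth are largely accounted for by the treated monocultures.

The figure will most likely underestimate the paracrine Hedgehog contribution available when these lines are neighbours, and it could be near zero even while other fibroblast factors support growth. It captures only the part that operates across the gap. A mixed, same-well arm with and without inhibitor would show the size of the shortfall. Fibroblast Gli1 should be measured in both layouts, with a Smoothened agonist as a positive control. Induction in mixed but not separated cultures would identify ligand delivery as the limitation.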